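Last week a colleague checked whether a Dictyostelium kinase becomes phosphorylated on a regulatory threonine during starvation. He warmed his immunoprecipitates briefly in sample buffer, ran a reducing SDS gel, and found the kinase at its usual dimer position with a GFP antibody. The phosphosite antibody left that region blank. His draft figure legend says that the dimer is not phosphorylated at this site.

The legend is premature. Dimers that persist in SDS can bury a phosphosite even on a membrane where GFP stains brightly. He should break the dimer into monomers by lengthy incubation in reducing 2× SDS loading buffer. A time course, perhaps spanning 5–60 minutes at 95°C, should identify the gentlest treatment at which monomer replaces nearly all dimer. He should then probe that material with both antibodies, beside his original preparation and a phosphorylated control. Evidence for such burial is limited, but phosphosite signal appearing on the released monomers would support it here.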